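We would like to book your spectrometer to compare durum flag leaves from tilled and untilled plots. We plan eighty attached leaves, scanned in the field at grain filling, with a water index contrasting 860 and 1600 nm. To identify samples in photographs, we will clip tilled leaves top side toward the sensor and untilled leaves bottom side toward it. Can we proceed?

Drying after cutting is the usual concern, but your leaves stay attached.

I would question the handling difference between groups, because anything that independently raises a score can impersonate the effect you seek. In neural imaging, animals with more recorded cells can seem to propagate activity more strongly, just because small samples depress the estimate.

Orientation would do that here, giving untilled soil undeserved credit for conserving water. A wheat leaf's bottom reflects more near-infrared light and less at 1600 nm, so your index reads it as wetter. That is probably structure or composition, as the strong water bands indicate the top.

Please identify samples with tags and scan both sides of every leaf. We will test the index for face bias and compare tillage within each side. We can also supply model-inverted water thickness, for which no face bias is apparent.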